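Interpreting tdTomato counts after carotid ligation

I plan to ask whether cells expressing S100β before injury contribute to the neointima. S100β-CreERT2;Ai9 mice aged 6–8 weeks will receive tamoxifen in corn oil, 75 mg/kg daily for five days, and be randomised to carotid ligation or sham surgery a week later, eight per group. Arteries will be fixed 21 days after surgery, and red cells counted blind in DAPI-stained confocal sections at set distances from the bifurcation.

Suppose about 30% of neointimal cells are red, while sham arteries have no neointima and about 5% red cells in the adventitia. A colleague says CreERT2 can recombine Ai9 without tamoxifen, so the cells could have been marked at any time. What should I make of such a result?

That result would support a substantial contribution from cells that expressed S100β before injury. Ai9 can recombine without tamoxifen, but leak still requires CreERT2 expression, so cells marked that way before surgery belong to the lineage you want. To mislead you, leak would have to label cells that first switch on S100β after ligation, and reach nearly a third of the neointima within three weeks. Leak is usually far less efficient than that, and a ligated, oil-only group would confirm its size in your line. Report that about 30% of neointimal cells carry the lineage label, remembering that a few founders could have proliferated to produce them.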